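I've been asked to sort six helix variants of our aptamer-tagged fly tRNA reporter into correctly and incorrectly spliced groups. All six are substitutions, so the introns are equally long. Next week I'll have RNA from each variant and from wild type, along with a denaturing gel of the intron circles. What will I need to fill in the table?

I can't sort these by band height. One tagged leucine helix mutant runs slowly with a normal junction, though my variants could really move a cut. I'll reverse transcribe wild type and every shifted variant, amplify with divergent primers, and sequence the junctions. Aligning each to its own precursor will reveal gained exon bases or lost intron bases. Any doublet needs both bands tested before I give them one junction.

Where junctions differ, I'll map the boundaries. Where they match, since predicted lengths are equal, I'll enter "shift of unknown cause, no splice-site change detected."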